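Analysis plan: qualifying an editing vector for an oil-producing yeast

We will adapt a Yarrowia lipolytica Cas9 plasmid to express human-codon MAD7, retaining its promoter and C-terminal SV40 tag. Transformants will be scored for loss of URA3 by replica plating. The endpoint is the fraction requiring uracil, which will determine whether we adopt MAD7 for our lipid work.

One construct alone could make us reject MAD7 unfairly. In Komagataella phaffii, replacing the SV40 nuclear localization signal with that yeast's Set7 signal increases GUT1 disruption by human-codon MAD7 around tenfold or more. Two explanations compete, with neither ahead: Set7 limits nuclear enzyme to a bearable amount, or SV40 is obscured or weakens the enzyme. Yarrowia could rank the signals differently.

We will therefore add a construct with one C-terminal Set7 signal, holding gene, promoter and guide constant, and report colony yield and disrupted fraction for each. We will judge MAD7 on the better construct.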